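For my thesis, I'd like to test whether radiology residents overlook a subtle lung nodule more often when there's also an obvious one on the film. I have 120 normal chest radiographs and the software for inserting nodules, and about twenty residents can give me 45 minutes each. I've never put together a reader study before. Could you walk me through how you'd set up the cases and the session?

I'd show each subtle nodule with and without an obvious one, counterbalanced so each resident sees each film once. Use 60 films for this (30 per condition per reader), 15 with only an obvious nodule, 25 normals and five for practice.

First, pilot on two or three colleagues outside your sample, aiming for 60 to 70% detection of lone subtle nodules.

Allow five minutes for instructions and practice, then about 20 seconds per film, self-paced and randomized, with a midway break. Keep the monitor and dim lighting constant. Have readers mark every nodule, rate confidence and press Done, without revealing your hypothesis. Say that films may be normal, and allow Done without a mark. Readers who always expect a nodule may persist until their first find, raising lone-nodule detection and exaggerating your effect.

Compare subtle-nodule detection using mixed logistic regression with reader and case as random effects. Simulate power before applying for ethics approval, since small effects may need a second session weeks later with versions swapped.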